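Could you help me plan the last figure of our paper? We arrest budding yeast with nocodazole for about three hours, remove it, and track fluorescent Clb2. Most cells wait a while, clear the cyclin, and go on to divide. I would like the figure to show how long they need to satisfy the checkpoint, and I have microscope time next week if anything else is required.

Use that session to record Mad2-GFP alongside Clb2-mCherry, beginning in G1. Waiting and dividing do not demonstrate satisfaction. Even with the drug gone, perhaps 60% of cells that clear Clb2 start while Mad2 is still localized, and release itself may favour such slippage. Your own fraction needs measuring.

Take each cell's peak Mad2 value after Laplacian-of-Gaussian filtering, at the frame where Clb2 starts falling steadily. Count it as satisfied only below 1.1 times the G1 maximum. Plot the two groups separately, and label your existing times "APC/C activation".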